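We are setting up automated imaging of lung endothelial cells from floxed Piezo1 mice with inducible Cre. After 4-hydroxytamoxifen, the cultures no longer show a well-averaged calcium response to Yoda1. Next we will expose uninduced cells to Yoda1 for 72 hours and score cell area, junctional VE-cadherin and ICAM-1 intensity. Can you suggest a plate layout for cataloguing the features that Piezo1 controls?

Put deleted cultures on every plate for the full 72 hours. Otherwise you will only catalogue what Yoda1 changes. Deletion often abolishes effects that take days, but a lost calcium signal cannot exclude slower routes. Experience varies between labs, so each feature needs its own check.

1. Give deleted and control cultures several doses and time-matched vehicle, using at least three independent isolations. Include Cre-negative cells given 4-hydroxytamoxifen.
2. Verify deletion, calcium loss at the highest dose and a preserved ATP response at each passage.
3. Sample early transcripts too, without letting them stand in for late staining.
4. For each feature, compute R = log(treated/vehicle in deleted cells) / log(treated/vehicle in controls). Zero indicates complete dependence and one indicates none. Report intervals and test the genotype-by-treatment interaction, matched by isolation.
5. List features with strong control responses and low R, then confirm them with siRNA.

Cre can miss cells, and a well average can conceal them. Leave any surviving response unassigned until validated null clones can distinguish those cells from off-target activity.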